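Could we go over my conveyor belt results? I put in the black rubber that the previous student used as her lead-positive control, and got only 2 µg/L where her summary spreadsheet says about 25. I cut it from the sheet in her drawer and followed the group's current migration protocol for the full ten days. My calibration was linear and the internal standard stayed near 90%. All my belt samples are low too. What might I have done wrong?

Possibly nothing. My first suspicion is that her 25 came from a different procedure, since you are comparing the current protocol with a summary figure. Your calibration and internal standard make an instrument fault unlikely.

1. Her conditions or calculation may differ. Check the liquid first, since some rubbers release far more lead into 50% ethanol than into 3% acetic acid, and others do the reverse. Stronger acid, more heat, finer pieces or less liquid could also raise the result. Find her notebook and raw file, check units and dilution factors against yours, and see whether she reported a first or a later soak.
2. The rubber may differ. The drawer sheet could be another batch, already leached or uneven in lead. Ask her, and check several spots by XRF or digest an offcut.
3. Your soak may have extracted too little or lost lead. Check the acid strength, actual temperature and immersion. Neutral or ethanolic extracts can lose lead to the walls, so remove the rubber, acidify aqueous extracts to 2% nitric in the original vessel and remeasure. Dilute ethanolic ones well before acidifying.

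Start with her records, which may settle it in an hour. Otherwise, run the sheet in triplicate under both protocols (or in both liquids if hers is unknown), with blanks and a 25 µg/L lead spike carried through. Include an independent standard, because a wrongly made calibration can still be linear.

Keep your belt extracts and treat those results as provisional. If the belts may touch dairy or alcoholic foods, test them in both liquids and judge each element by its higher result. If the sheet proves unreliable, establish a new control from rubber with confirmed leachable lead.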